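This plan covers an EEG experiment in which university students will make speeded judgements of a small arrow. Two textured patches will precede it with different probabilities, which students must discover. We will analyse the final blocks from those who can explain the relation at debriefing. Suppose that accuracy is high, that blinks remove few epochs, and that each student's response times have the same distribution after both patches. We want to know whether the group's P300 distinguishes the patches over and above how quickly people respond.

We will run the standard high-minus-low probability subtraction on every usable trial in the final blocks. For each student, we will average parieto-occipital amplitude 300–600 ms after each patch, take the difference, and test the group mean against zero.

Interpretation becomes harder when the predictive cue also brings faster responses. Cue type and speed are then entangled, and the enhancement can fade from detection in trials selected for equal response time. Laboratories disagree on that result, so anyone with such data should check it through within-person matching, a fast-versus-slow comparison and equally small unmatched samples.

Here, every student has the same response time distribution for the two patches. The full sets are thus already effectively matched, and pairing trials would sacrifice data with no imbalance to remove. That holds whether the wave reflects preparing for the arrow or noticing an important patch. We will report the full-data difference with its confidence interval and, if it is reliable, interpret it as cue information beyond response speed.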